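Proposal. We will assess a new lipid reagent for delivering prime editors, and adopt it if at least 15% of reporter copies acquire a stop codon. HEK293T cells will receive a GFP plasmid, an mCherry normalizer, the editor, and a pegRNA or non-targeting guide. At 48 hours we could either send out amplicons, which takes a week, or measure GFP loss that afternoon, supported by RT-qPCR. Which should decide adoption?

Review. I favour the amplicons. Your comparison switches two things together: bringing an agent to its target, and letting it do its particular job. The job then gets credit for both. Membrane biochemists meet this when calcium revives transport in vesicles even though the transporter's calcium sensor has been removed, probably because the ions stabilize the membrane.

Your equivalent of that general effect is the editor's engagement with the GFP gene. A targeted nickase can modestly reduce reporter protein while writing nothing and leaving mRNA unchanged, so RT-qPCR offers no protection. You could adopt a reagent that falls short of your threshold.

Please apply the 15% criterion to deep sequencing, counting reads with precisely the intended edit among all aligned reads and listing indels separately. Also transfect the same pegRNA with H840A nickase lacking reverse transcriptase, using the same lipid. Harvest DNA and measure GFP together, and report that group's dimming as background.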